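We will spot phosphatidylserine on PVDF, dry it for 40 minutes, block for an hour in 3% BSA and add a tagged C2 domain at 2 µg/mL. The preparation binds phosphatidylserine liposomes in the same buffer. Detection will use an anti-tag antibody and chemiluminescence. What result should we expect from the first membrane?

Inactive protein would be the usual concern, but the liposome binding answers that.

More troubling is that the target is coated before its partner arrives. Anything lying over a binding site can make an ample target seem sparse. Nerve terminals containing alpha-synuclein, for example, can look empty to one antibody, possibly because aggregation tucks its site away.

Here BSA may cover the lipid head groups, although this is unproven. Expect a spot that could be weak or missing despite real binding, and which might be misread as contradicting the liposomes. Revise the draft so that blocking and binding are simultaneous.

1. Delete the separate hour in BSA.
2. Mix the domain at 2 µg/mL into fresh 3% BSA with 0.1% Tween 20, made in the buffer that supported liposome binding, and keep any calcium it contains in all later steps.
3. Immerse the dried membrane directly, and rock for 1.5 hours at room temperature.
4. Wash four times for ten minutes before adding antibody.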